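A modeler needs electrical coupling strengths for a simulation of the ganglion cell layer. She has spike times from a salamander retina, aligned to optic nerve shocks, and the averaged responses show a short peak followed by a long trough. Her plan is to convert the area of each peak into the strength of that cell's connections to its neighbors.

A nerve shock can both recruit neighbors and alter a cell's own excitability. Approximate the peak area, excluding antidromic spikes, as P = C + U, where C requires coupling and U does not. Absent antidromic spikes and ineffective bath shocks do not force U to zero, so fitting P risks inflating coupling.

Recording the same cells in 100 µM meclofenamic acid gives P′ ≈ U, with the trough's disappearance confirming drug action. Hence C ≈ P − P′, which may be negligible. This assumes additivity and complete blockade, and U may include synaptic or efferent input.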